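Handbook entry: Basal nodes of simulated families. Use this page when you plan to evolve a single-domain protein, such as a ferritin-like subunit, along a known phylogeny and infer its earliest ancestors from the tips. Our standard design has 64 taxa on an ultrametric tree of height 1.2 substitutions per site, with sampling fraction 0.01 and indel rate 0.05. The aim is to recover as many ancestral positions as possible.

1. Align with MAFFT L-INS-i, changing to E-INS-i if you add domains. In divergent, indel-rich, star-like simulations such as ours, these modes recover the deepest ancestors best, ahead of the phylogeny-aware PRANK and PAGAN.
2. If the project requires PAGAN or Clustal Omega, leave the phylogeny out of runs aimed at basal nodes. Supplying it seems natural, but the true guide tree makes their near-root ancestors worse. It improves almost all other ancestors, so take those from a second run with the tree.
3. If the project requires PRANK, supply the phylogeny. It helps at every depth and adds about ten percentage points of accuracy near the root.
4. Do not use default FSA, because its long, sparse alignments fill ancestors with spurious residues.
5. Plan for roughly a fifth of near-root positions to be wrong even with MAFFT, so that you do not mistake ordinary error for a failed run.
6. Pass the unedited MAFFT alignment and the phylogeny to FastML. To match the conditions under which this ranking holds, select marginal reconstruction, maximum-likelihood indels and a nongap probability cut-off of 0.50.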